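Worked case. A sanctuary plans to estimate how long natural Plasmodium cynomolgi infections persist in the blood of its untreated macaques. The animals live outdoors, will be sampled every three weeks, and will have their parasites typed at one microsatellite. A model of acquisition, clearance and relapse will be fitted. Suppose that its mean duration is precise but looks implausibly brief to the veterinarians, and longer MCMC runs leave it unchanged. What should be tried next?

Start by asking whether the measurements can show where one episode ends and another begins. When successive episodes look identical and nobody observes the gaps, the fitting procedure decides how many there were. A stable answer shows only that it decides consistently.

Like its relative P. vivax, P. cynomolgi relapses from dormant liver stages, and a relapse can match the preceding infection at a single marker. For vivax, such models tend to break long infections into brief ones connected by relapses, underestimating both their length and the wait until relapse. That is grounds for suspecting the same error in macaques, though it doesn't establish it. The sanctuary could be mistaking chronic carriers for animals that clear quickly and relapse often.

The next step is to test the model on histories whose answer is known. Simulate the colony's schedule with true means of, say, one, two, four and six times the estimate, across several duration shapes, detectabilities and relapse rates. Refit with the original priors and plot the estimates against the truth. An adequate method should track the diagonal. If long true means instead yield short estimates like the sanctuary's, all of those means remain plausible. In that event, report a probable lower bound, explain that the upper credible limit is no ceiling, and note that relapses are probably less frequent than fitted.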